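An HIV researcher might assume that viral DNA, once integrated, can be counted equally well on any day. In dividing primary T cells, however, the count falls, probably because cells expressing viral genes are outgrown. A drug that both reduces integration and silences the virus can consequently look useless after a week. A late measurement describes whoever prospered during the wait.

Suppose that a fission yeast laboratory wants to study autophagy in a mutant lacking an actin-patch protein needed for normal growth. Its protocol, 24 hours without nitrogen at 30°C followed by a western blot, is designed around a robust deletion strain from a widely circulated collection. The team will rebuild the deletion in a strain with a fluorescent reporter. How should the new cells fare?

The robustness is odd, given what the protein does. When a defect slows division, repeated culturing rewards any cell that gets around it. The collection's years of circulation are the week in the T cell flask, and a compensating mutation could give the advantage that silence gives there. The rebuilt strain may therefore be much sicker, leaving a blot dominated by dying cells.

For this species that is only a suspicion. It has a precedent in budding yeast, where fresh end3Δ cells die extensively during 16 hours in rapamycin, although a library version, probably suppressed and no longer temperature sensitive, tolerates it.

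Merely sampling sooner cannot undo selection that has already happened in a stock. The team should compare old and new strains at permissive and high temperatures, and count dead cells early and late in starvation. If the new ones die, it should remove the protein with an inducible degron just before starvation, verify the loss, and score an early autophagy step while cells remain alive.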